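Add galactose to a short sugar-phosphate chain, and it leaves an anion-exchange column earlier. Add glycerol-phosphate, and it leaves later. An enzyme that adds them alternately can therefore make products that emerge with the starting material, and you would call that enzyme dead.

Now picture a gel on which DNA damage is measured by incorporation of fluorescent nucleotides. Impurities in the dye stock can travel with the DNA, and their glow gets counted as labelling. In both cases, one position has two possible occupants, and position cannot tell us which is there.

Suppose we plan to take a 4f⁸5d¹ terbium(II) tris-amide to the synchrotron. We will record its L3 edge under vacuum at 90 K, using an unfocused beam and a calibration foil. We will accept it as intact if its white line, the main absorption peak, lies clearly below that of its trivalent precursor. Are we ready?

White-line energy is our retention time, and the precursor is our starting material. Nothing cancels here, however. A diffuse 5d electron simply disturbs the core very little, so we should suspect a shift of an electronvolt or less, against 7–8 eV for a 4f electron. A good sample could fail our test. And unlike a dye impurity, an oxidation product formed in the beam cannot be removed beforehand.

We need another observable. In tris-cyclopentadienyl complexes, the trivalent spectrum's second derivative has a minimum 2–3 eV below the white line, which disappears on reduction to 4fⁿ5d¹. For amides, that needs validating. So measure the precursor, independently verified divalent material and a 1:1 mixture, and smooth them identically. The minimum should be present, absent and weakened, respectively. Only if it is should you take its absence in later scans as qualitative evidence of survival.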